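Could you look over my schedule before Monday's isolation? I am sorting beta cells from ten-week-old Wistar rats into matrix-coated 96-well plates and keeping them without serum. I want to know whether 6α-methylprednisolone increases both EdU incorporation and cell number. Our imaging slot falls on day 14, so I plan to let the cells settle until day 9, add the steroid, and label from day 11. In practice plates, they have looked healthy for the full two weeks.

Keep the imaging slot, but move the first dose to day 1 and treat continuously. In this kind of culture, beta cells can lose their proliferative response to glucocorticoids by day 6 while remaining viable. A flat result after a day 9 start would therefore leave your question unanswered. Early treatment keeps recruiting cells for about two weeks, so you will still have a response to measure.

1. On day 0, seed on 804G matrix in Ham's F10 containing 10 mM glucose, 0.5% lipid-rich albumin, 2 mM glutamine and 50 µM IBMX to support survival. Include parallel wells for baseline and final counts.
2. On day 1, count baseline live cells, then add vehicle or 0.1–1 µM 6α-methylprednisolone. If you are delayed, treat day 3 as the deadline.
3. Replace medium and compound on days 4, 7, 10 and 13.
4. Keep 10 µM EdU present on days 11–14, including it in the day 13 feed. The first cells reach S phase about three days after dosing, so labeling should never begin within the first two days of treatment.
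5. On day 14, score the EdU-positive fraction. Stain the parallel wells with Hoechst and propidium iodide, count live cells across each whole well, and divide treated counts by vehicle counts and, separately, by baseline counts. Expect roughly 1.5-fold expansion, although none would be visible on day 6. You need these counts because labeling can rise without the population growing.

If you ever get a negative from a late start, record it as inconclusive and give the start day. Repeat with day 1 and delayed starts from the same preparations, using equal exposure and labeling durations and age-matched vehicle wells. If only the early start works, timing is responsible. If neither works, check dose, glucose and EdU detection.

The evidence for this window is limited, its mechanism is unknown, and days 4 and 5 are untested. Compare start days yourself if you change the medium or species.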